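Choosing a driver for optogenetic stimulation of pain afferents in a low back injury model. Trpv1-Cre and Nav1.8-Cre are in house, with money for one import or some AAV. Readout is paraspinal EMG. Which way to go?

I'd use your Trpv1-Cre and spend the money on AAV. Crossing either line to a ChR2 reporter captures everything that ever expressed Cre. For Trpv1 that includes some back muscle proprioceptors, which express the gene before birth. They synapse on the motor neurons you're recording, so light could drive paraspinal EMG without any nociceptor firing. Nav1.8 also takes in low-threshold mechanoreceptors, which muddies a pain interpretation. Postnatal virus narrows Trpv1 labelling towards mostly peptidergic nociceptors, which are well represented in deep back tissues.

I'd give AAV9 carrying Cre-dependent ChR2(H134R) intrathecally to young adults, around 10^11 genome copies in 5 to 10 µl, and wait four weeks. Intraperitoneal injection at P1 to P2 often gives broader DRG coverage if that proves patchy, at the cost of some developmental labelling. Check expression in a few mice first, including the thoracolumbar DRGs supplying your injury site. Adult delivery should spare proprioceptors, but confirm that the opsin is absent from parvalbumin/Runx3 neurons and erector spinae spindles, as leg muscle won't reveal the problem.

Light delivery is the likeliest obstacle, because blue light through the skin mostly recruits cutaneous endings. For deep afferents, put a fibre or LED over the exposed muscle or DRG, or choose red-shifted ChrimsonR for better penetration. With ChR2, start with 470 nm pulses of 5 to 10 ms at roughly 1 to 10 mW/mm², leaving at least 30 seconds between trials. Compare thresholds and response curves between injured and sham mice. Keep anaesthesia light and constant, since isoflurane strongly suppresses reflex EMG, and include opsin-negative mice to catch heating and light artefacts on the electrodes.

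Nav1.8-Cre is the better choice if you want the broadest nociceptor recruitment, including mechanical nociceptors that lack TRPV1, though it needs the same checks. If viral expression is too variable, importing Ai32 gives strong, consistent expression, but crossed to Trpv1-Cre it will include those proprioceptors. I'd keep that cross for local skin stimulation, describing the result as Trpv1-lineage stimulation, since light on the muscle or DRG could recruit them.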